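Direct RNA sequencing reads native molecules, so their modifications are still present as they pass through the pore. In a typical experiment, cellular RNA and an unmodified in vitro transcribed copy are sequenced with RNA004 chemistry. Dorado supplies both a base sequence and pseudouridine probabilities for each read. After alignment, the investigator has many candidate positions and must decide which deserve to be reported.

The customary test asks whether a candidate is frequently misread as C, but it fails on RNA004 because that miscall has largely disappeared. Even complete modification can yield mismatch well below 10%. Low mismatch should therefore carry no penalty. Nor should C calls be counted as modified, since they may represent variants or misplaced reads.

The appropriate score is adjusted occupancy, M/V − b. Here V counts reference-matching reads classified as modified or canonical, and M counts the modified ones. The term b is the false-positive rate for the same centred 9-mer in unmodified RNA, under the same model and thresholds. After excluding variants, retain sites with V ≥ 20 and a score of at least 0.20, and rank them by score.

Shallow coverage, low-complexity sequence or another putative modification within five bases makes a call uncertain. Strong mismatch without Dorado signal needs its own investigation. High confidence requires independent evidence, such as chemical mapping of the same cell type.

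Because laboratories disagree and few contexts have been tested, readers should check important sites with matched modified and unmodified oligonucleotides.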